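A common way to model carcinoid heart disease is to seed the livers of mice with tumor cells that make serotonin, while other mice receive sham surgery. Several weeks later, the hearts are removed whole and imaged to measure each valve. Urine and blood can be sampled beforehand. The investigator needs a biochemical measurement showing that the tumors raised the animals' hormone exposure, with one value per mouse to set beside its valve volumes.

The usual choice is urinary 5-hydroxyindoleacetic acid (5-HIAA), as in patients, but in these mice it can stay near sham levels while the right heart valves enlarge. Following serotonin through the body leads to a better readout.

Serotonin leaves the liver, passes the right valves, and reaches the lungs, which remove much of it. Peripheral blood may therefore show little, while puncturing the right ventricle endangers the specimen. That leaves urine.

Urinary output is divided mainly among 5-HIAA, conjugates and unchanged serotonin. 5-HIAA rises in proportion to production only if its share holds steady. Mice can also glucuronidate serotonin, so the surplus may bypass 5-HIAA, although that explanation is untested here. Unchanged serotonin can rise severalfold, so **measure serotonin itself**.

Its concentration also depends on how much water the mouse passes. Dividing by creatinine corrects for this, and taking logarithms turns fold changes into differences:

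**Index = ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]**

1. Enroll about ten mice per group, expecting to retain seven.
2. Collect the final 24 hours of urine in individual metabolic cages, and freeze it promptly.
3. Thaw, centrifuge at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3.
4. Expect trace concentrations, and set the dilution and quantification limit with pilot sham urine.
5. Quantify unconjugated serotonin by C18 HPLC with electrochemical detection against 50–5,000 nM standards.
6. Measure creatinine in the same sample, and compare the index with concurrent shams.
7. Plot it against tricuspid and pulmonary valve volumes, and confirm that the left valves are spared.

A correlation pooled across groups does not establish a dose response, and any cutoff needs validation in another cohort. The evidence is thin and results differ between laboratories, so pilot both analytes in your model. Unchanged 5-HIAA alone is no reason to reject it.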